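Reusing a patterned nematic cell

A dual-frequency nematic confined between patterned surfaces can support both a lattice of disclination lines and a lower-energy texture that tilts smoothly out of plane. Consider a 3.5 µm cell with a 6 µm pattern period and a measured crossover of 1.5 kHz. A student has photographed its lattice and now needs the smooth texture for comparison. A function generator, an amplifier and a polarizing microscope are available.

Break up the lines before aligning the bulk. Low-frequency drive alone raises the director, yet can leave enough structure for the lattice to reform at zero field.

Apply roughly 8 Vrms and lower the frequency from 5 kHz to 800 Hz over tens of seconds. Passing through crossover excites strong director fluctuations that destabilize the lines. Remain at 800 Hz until the cell is mostly vertical and clear of lines, then remove the voltage. These settings rest on qualitative observations, so verify the relaxed texture over several cycles, also viewing it without polarizers.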